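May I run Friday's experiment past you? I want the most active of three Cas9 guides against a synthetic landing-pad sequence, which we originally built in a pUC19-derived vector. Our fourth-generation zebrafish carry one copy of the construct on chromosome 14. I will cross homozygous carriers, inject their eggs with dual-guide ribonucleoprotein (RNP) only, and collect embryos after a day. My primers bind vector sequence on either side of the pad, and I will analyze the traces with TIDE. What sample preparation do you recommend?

Use crude whole-embryo lysate and take the indel frequencies at face value. Vector primers in a zebrafish guide test do bring a known difficulty to mind. When a target plasmid is injected into the egg, people who run the assay find too little editing unless they first purify nuclei on a sucrose cushion. The likely reason is a background of plasmid that never reaches a nucleus.

Your construct, however, has been inherited on a chromosome for generations, and you are injecting no DNA. Every template your primers can find is part of the genome, whatever vector it started in, so this is an ordinary genomic assay.

On Friday, give each group 1.5 fmol of RNP at the one-cell stage. After 24 hours at 28°C, pool 20 embryos per guide and lyse them directly with proteinase K. Inactivate the enzyme for 10 minutes at 95°C, amplify across the pad, and compare each trace with that of uninjected siblings in TIDE. Adopt whichever of the three guides gives the most indels.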